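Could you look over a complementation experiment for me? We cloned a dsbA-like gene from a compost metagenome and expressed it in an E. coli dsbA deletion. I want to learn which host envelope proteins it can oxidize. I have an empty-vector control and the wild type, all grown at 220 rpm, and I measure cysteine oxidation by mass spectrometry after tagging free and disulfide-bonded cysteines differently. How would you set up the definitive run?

The most useful change is to add oxygen-limited cultures. At 220 rpm, some proteins in your empty-vector cells will gain disulfides anyway, leaving little for your enzyme to rescue. Equal shaking does nothing to remove that background.

Seed all three strains lightly into 15 mL screw-cap tubes, leave no headspace, and seal them. Run your shaken set on the same day. Read density from duplicate tubes, and open the real ones only at OD600 0.4, or earlier if growth is flattening. Put 1.8 mL straight into 200 µL of ice-cold 100% (w/v) TCA and chill for at least 20 minutes before tagging.

Compare each peptide's oxidized fraction among strains within the same oxygen regime. Rescue means that oxidation drops with empty vector and returns with your gene.

This approach has had little replication, so inspect OmpA first. It should stay oxidized in wild type and be most reduced in sealed empty-vector cultures. Sealing also shifts metabolism, so describe the substrate range as specific to those growth conditions.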